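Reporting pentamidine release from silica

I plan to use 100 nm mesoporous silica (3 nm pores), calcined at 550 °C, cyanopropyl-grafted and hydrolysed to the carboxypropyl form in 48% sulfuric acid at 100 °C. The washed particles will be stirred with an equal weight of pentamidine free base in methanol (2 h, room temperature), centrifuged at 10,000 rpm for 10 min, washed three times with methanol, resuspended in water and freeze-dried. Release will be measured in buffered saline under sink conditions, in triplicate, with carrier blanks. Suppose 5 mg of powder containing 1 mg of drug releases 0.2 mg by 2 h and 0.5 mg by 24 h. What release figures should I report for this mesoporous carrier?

I picture what one particle goes through, and whether it is still mesoporous when it reaches the release medium. Calcination at 550 °C leaves its walls well condensed. Hot sulfuric acid sounds severe, but silica tolerates acid well, and the propyl tether survives while the nitrile hydrolyses.

Next it spends two hours with a strong organic base. Could that etch its walls? Etching needs water and hydroxide, and here it sits in methanol at room temperature, where silica is barely soluble, while its carboxyl groups neutralise some of the drug. Losing the pores would take substantial wall dissolution, and I expect very little. The spin puts only slight stress on a rigid 100 nm particle, packing it against its neighbours without crushing it.

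The washes then remove excess base, so the particle enters water carrying mainly amidinium carboxylate pairs, and a short wait there is mild. On freezing, water in its 3 nm pores freezes only far below zero, if at all, and calcined walls withstand drying well. It may end up in a clump, but its pores should be intact.

In buffered saline, water enters and salt ions displace the bound pentamidine. Over a day, the particle may also begin to dissolve, since silica is slightly soluble at neutral pH. That could contribute to the later release, but it is part of how this carrier behaves in that medium. It would limit a claim of purely diffusive release without changing the amount released.

I would report 20% cumulative release at 2 h and 50% at 24 h, relative to the 1 mg of drug loaded. These correspond to 40 and 100 µg per mg of powder, at a drug content of 20% by weight. I would give the medium, pH and temperature alongside them, and describe them as release from the mesoporous carboxypropyl carrier.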